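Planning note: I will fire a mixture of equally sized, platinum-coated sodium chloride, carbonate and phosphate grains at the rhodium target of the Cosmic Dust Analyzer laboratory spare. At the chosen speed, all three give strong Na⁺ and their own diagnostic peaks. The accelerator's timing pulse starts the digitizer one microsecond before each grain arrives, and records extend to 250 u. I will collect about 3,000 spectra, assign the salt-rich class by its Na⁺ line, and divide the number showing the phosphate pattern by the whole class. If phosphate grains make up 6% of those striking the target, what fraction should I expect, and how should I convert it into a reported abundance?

My measured fraction will match the impact fraction if each salt is equally likely to be recorded and classed as salt-rich, and if phosphate is recognized when present. The salts differ in density and ion yield, so equally sized grains need not produce equal charge. That would bias a recording triggered by impact charge or by an early mass line. Here the accelerator starts the digitizer before arrival, so recording does not depend on the ions produced, and the start of the spectrum cannot be lost to a late trigger.

The denominator could still be skewed if one salt gave weak Na⁺, but all three give a strong line at this speed. They also all give their diagnostic peaks, and since I am counting spectra, differences in peak intensity do not weight the result. Density and charging may affect which grains the accelerator delivers, but the 6% already refers to grains striking the target.

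Could I lose or mimic the phosphate pattern? The likely sodium phosphate ions at 125, 165 and 187 u lie within the 250 u record. Rhodium at 103 and 206 u and platinum around 195 u are common to all three grain types. RhNa⁺ at 126 u or the carbonate cluster at 129 u could crowd one phosphate line at this instrument's modest resolution, but would not reproduce the whole pattern. Residue from earlier impacts should contribute little, because each grain samples a tiny spot on a large target.

That leaves counting statistics. Among 3,000 spectra I expect about 180 phosphate grains, with a binomial standard deviation of 13, or 0.43 percentage points.

I therefore expect about 6%, with little risk of appreciable selection bias. I will run as planned and report the measured fraction directly, without a correction factor, as the number abundance among impacting salt grains, with a 95% interval of roughly ±0.9 percentage points.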